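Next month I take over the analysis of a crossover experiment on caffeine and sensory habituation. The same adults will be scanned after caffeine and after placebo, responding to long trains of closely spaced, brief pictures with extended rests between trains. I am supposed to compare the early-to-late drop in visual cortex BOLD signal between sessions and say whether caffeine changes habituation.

The close spacing puts later responses on top of earlier pictures' undershoots. Under linear summation, sessions with different undershoots can share an onset peak yet reach different plateaus without any habituation. Scanning the same people does not guarantee equal undershoots.

I will measure the peak, plateau and post-train dip in each session. If the dips differ, comparing subsets of sessions matched on dip seems the best place to begin. I will call a habituation change likely only if peaks are comparable and the plateau difference remains when dips are alike.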